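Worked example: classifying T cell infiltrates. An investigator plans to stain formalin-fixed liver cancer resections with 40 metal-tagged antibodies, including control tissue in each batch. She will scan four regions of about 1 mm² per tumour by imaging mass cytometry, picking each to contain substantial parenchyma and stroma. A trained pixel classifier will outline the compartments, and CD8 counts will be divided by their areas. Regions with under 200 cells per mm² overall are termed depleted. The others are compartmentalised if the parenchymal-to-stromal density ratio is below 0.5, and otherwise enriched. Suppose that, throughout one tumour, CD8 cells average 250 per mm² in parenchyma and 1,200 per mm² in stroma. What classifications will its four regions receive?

Let's start with the two quantities in the rule. Overall density is an area-weighted average of 250 and 1,200 cells per mm², so it exceeds 200 for any mixture. We get 725 with equal areas and 440 with 80% parenchyma. The parenchymal-to-stromal ratio is 250 divided by 1,200, or about 0.21, whatever the proportions.

Now we can ask whether a small compartment could make that ratio unreliable. A sliver containing only a few cells could, but these regions are chosen to contain plenty of both. Even if parenchyma occupies just 0.2 mm², we expect 50 cells there, with counting noise of roughly 14%. If stroma occupies that area, we expect 240. Clustering adds some scatter, but reaching 0.5 needs a 2.4-fold shift, which is unlikely when these densities hold throughout the tumour.

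Next we consider what processing does to the counts. Fixation and antigen retrieval can weaken staining or shrink tissue, while laser ablation at about 1 μm resolution can blur tightly packed lymphocytes together. Uniform losses cancel in the ratio, and we would need to miss over half the cells to make even the 80% parenchyma region look depleted. Selective merging in stroma would have to lose nearly 60% of its cells to change the class. Neither is likely with working controls at these densities. Liver autofluorescence and endogenous biotin do not trouble directly metal-tagged antibodies.

Finally, the classifier could assign some stromal cells to parenchyma at the boundary. With equal areas, we expect 125 parenchymal and 600 stromal cells, so nearly 120 would have to be moved across. That would require a gross outlining error.

We should therefore expect all four regions to be classified as compartmentalised, each above the depletion threshold and with a ratio near 0.21.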